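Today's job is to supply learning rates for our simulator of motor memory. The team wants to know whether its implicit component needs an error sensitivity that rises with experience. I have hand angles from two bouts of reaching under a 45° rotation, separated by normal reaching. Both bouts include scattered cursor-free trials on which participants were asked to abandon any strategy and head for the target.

My first instinct is to fit a rate to each bout's cursor-free trials. But those can retain some aiming, and recalled aiming surges early in relearning. My simulator could acquire rising sensitivity when the true sensitivity is flat or falling.

I will request data with aim reported before every reach, fit hand angle minus aim, and check against closing no-feedback blocks. I also need first-time learners with matched normal-feedback practice, because washout feedback itself weakens later adaptation. Until then, I cannot justify an experience term in either direction.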